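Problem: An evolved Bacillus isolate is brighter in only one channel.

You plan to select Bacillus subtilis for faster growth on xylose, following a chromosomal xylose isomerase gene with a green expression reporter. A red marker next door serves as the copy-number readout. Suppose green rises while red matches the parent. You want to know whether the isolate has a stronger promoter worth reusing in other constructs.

Possible causes: The isolate could have a promoter mutation, extra gene copies or a regulatory change elsewhere. Steady red fluorescence does not establish single copy. At a galactose-selected chromosomal cassette in E. coli, the selected gene sometimes amplifies without any rise in the adjacent marker, even after a flanking repeat is deleted. Whether your Bacillus locus does so is unsettled, so treat it as possible.

Test: Measure the isomerase gene by qPCR. Grow a bright colony and a parent-like sibling overnight in the selection medium, and extract genomic DNA. Assay the gene and a distant reference in triplicate, including single-copy parental DNA. Derive per-cycle amplification factors (E) from genomic dilutions. Copy number equals E_gene^ΔCt_gene / E_reference^ΔCt_reference, with each ΔCt calculated as parent minus isolate. Sequence the promoter from the same DNA.

Action: Treat dosage above parent and sibling as amplification, and retest all green-only isolates. When both tests match the parent, search farther upstream or for trans-acting changes. Take forward for reuse the altered promoters from isolates with one copy.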